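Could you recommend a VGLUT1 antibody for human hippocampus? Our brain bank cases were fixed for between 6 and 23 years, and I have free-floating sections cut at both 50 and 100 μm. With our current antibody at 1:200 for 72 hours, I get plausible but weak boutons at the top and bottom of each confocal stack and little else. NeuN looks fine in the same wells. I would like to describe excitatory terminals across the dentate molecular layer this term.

The telling detail is that believable boutons appear at both surfaces. Those surfaces were inside the block until you cut it, so some epitope survived storage and your antibody recognizes it. It may be running out or diffusing too slowly to label the center. Good NeuN staining does not exclude this, since antibodies differ. A replacement screened with one incubation could disappoint in the same way, so first give this one several fresh doses. Retrieval and clearing are often unnecessary.

Begin by leaving unstained sections in phosphate-buffered saline under the ultraviolet lamp of a culture hood for 18–24 hours, so that weak boutons compete with less autofluorescence. Treat them with 0.3% Triton X-100 for half an hour, followed by two hours in the same solution containing 2% horse serum.

Keep your 1:200 dilution, made in that blocking solution, and incubate on a shaker at 4 °C. Every 72 hours, draw off the primary and supply a newly prepared batch. Plan on two doses altogether for the 50 μm material and three for the 100 μm material. Wash, then give two hours of secondary at room temperature. The thicker sections need a second, fresh application of secondary.

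Treat these numbers as starting points, because they rest chiefly on visual assessment of thinner sections, and renewal has not been proven better than extra concentration or time alone. Reserve about eleven days to run adjacent sections through one, two and three doses at each thickness, including your oldest case and wells lacking primary. Image with fixed settings, subtract background, and graph signal by depth. A sagging middle suggests that penetration remains incomplete, whereas steady dimming with distance suggests light loss.

Use the smallest number of doses that gives well-formed boutons uniformly through the section. Shop for another VGLUT1 antibody only if the third dose fails.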